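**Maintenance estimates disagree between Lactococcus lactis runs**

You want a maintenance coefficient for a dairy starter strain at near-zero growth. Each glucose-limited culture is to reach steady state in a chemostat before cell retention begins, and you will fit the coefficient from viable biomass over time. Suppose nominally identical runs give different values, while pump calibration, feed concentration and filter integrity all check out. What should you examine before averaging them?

**Check:** Look up how long each culture spent in the chemostat. Passing five volume changes shows that the medium was replaced, but the cells may still have been changing.

**Why it matters:** A glucose-limited, protein-secreting Komagataella phaffii Δflo8 strain needs almost twice the maintenance glucose in a retentostat after 18 days at 0.025 h⁻¹ as after 12. Its viability and biomass yield are lower too. This is not established for L. lactis, so treat unequal duration as a possible explanation for your scatter.

**Action:**

1. Analyze delayed runs apart from the others.
2. Set future switch dates before inoculating, soon after steady state can be confirmed, with equal durations throughout.
3. If waits are unavoidable, run your longest hold against a prompt switch, both in replicate. Stagger inoculations from one cell bank so that all switch together on one medium lot.
4. Compare viability and fitted maintenance between the groups, relative to replicate scatter.

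Base the coefficient you report on runs that switched promptly after the same duration.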